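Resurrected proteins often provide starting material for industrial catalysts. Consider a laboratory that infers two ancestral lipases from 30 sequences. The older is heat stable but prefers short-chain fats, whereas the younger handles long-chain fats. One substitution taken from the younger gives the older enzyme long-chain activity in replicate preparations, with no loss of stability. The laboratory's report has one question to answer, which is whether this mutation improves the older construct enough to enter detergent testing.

The customary approach credits whichever substitution reproduces the shift, and its weakness is that an assay cannot date a mutation. When few descendants are sampled, separate later gains may masquerade as a single ancestral change, so historical claims require denser sampling. This report, however, concerns only what a mutation does in a particular construct. That has been measured directly, and it remains true whenever the residue arose in nature. No further homologs are needed. Compare mutant and parent as usual, and advance the mutant if it meets the performance requirement.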